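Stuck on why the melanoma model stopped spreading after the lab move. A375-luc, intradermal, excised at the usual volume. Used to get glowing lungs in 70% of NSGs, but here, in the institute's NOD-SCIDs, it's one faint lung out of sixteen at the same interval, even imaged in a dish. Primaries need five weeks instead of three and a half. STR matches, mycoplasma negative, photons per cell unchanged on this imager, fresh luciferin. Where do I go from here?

The host strain is my best bet, but dark lungs don't prove that spread has stopped. NOD-SCIDs retain some NK activity, whereas NSGs lack functional NK cells, which could explain slower primaries and fewer metastases. A slower host may also leave just as many mice with deposits, only too small to glow even in a dish. That doesn't hold in every model, so check yours.

1. First, stain step sections of any saved lungs, including dark ones, for human mitochondria or Ku80. Tiny foci in most mice mean you could stay in NOD-SCIDs, scoring and powering on histology. Don't count on longer follow-up restoring the signal. Lungs still empty on further levels favour failed seeding or clearance.

2. Run about ten mice of each strain, matched for age and sex, using one suspension from an early, pre-move vial. Excise at the usual volume, image ex vivo at the usual interval, then section every lung for incidence, number and size of foci. Recovery in NSGs alone points to the host, so go back to them if imaging is essential.

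3. If both strains recover, suspect the recent culture and replace your working stock. If both fail, compare serum, harvest confluence, Matrigel use and injection depth with the old protocol. Look for a tight intradermal bleb, since subcutaneous tumours may spread less. Check the facility's health reports too.

If you must use NOD-SCIDs and histology shows little spread, pilot NK depletion with anti-asialo GM1 or anti-CD122, starting before implantation and continuing after excision. Anti-NK1.1 won't work on the NOD background. Tail vein injection is the fallback, although it measures only colonisation.

Ask for NSGs by their full strain name, as the two are easily confused on orders.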